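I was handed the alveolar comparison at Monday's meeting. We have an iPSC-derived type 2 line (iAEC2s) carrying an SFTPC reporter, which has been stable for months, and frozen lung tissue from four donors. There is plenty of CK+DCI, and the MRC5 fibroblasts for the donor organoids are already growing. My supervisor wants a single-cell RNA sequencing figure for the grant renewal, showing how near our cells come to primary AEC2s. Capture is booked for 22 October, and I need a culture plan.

I should grow the iAEC2s without fibroblasts and plate them two weeks after the primary cells. Treating everything identically is tempting, but the MRC5 that primary cells need would lower SFTPC and NKX2-1 in our line within a week and turn a subset into KRT5-negative, KRT17-positive transitional cells. My figure would undersell the resemblance. Equal duration is no better, since iAEC2s fill out about three times sooner and gain KRT8 and KRT17 when left longer.

The evidence covers just one iPSC line, feeder and medium, so I'll first measure SFTPC and KRT17 after a week with and without MRC5. I'll also pilot growth rates to confirm these dates.

On 1 October, each 24-well insert gets 5,000 sorted primary AEC2s and 50,000 MRC5 in 100 µL of 1:1 Matrigel and medium. I won't passage them, as that costs SFTPC and colony formation.

On 15 October, I'll plate dissociated iAEC2s alone in Matrigel droplets at 400 cells/µL. To control for format, I'll also put 10,000 per insert in 100 µL of the 1:1 mixture. Everything gets CK+DCI every other day, with 500 µL under inserts.

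On 22 October, confluence should be similar. I'll also isolate uncultured AEC2s from the same donors' frozen tissue, because culture dampens maturation and immune genes. I'll sort live cells, selecting EPCAM-positive ones from cocultures. I expect over 95% of iAEC2s to be reporter-positive and will check, but gating on that would hide drift.

For analysis, I'll look for SFTPC-low clusters rich in KRT17, KRT8 and CLDN4, then calculate Pearson correlations between samples over about 3,000 variable genes. Maturation falls as proliferation rises, so I'll score it within cell cycle phases. The legend must say that feeders and culture time differed, which means I can't attribute every gap to cell origin.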